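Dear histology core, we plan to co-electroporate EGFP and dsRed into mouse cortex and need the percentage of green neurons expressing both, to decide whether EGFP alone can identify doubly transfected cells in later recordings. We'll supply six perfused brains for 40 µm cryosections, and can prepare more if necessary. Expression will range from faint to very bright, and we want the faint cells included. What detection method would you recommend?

Including faint cells calls for antibodies, which means that you'll be seeing where a reagent binds and inferring which protein is there. If a reagent accepts both labels, one label is enough to give two colours. The error looks like success, because joint delivery is supposed to produce overlap. For you, an anti-RFP that accepted EGFP would inflate the percentage, and you would later record from green neurons wrongly assumed to carry both plasmids.

Some rabbit anti-RFP antibodies have this fault: EGFP-only cells stain double-positive, while dsRed-only cells look as they should. Many are fine, and its strength in sections isn't established, so we would test ours before trusting even near-total overlap.

Please send an EGFP-only brain and a dsRed-only brain, fixed like the rest. We'll stain both with the full mixture, using chicken anti-GFP and putting the anti-RFP in far-red, since a red secondary would obscure native dsRed. We'll then measure far-red signal across the whole range of EGFP brightness. If EGFP-only cells are positive, and leaving out anti-RFP abolishes that, we'll change antibodies and repeat. We'll count your six brains once the thresholds reject EGFP-only cells and still detect dsRed-only cells.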